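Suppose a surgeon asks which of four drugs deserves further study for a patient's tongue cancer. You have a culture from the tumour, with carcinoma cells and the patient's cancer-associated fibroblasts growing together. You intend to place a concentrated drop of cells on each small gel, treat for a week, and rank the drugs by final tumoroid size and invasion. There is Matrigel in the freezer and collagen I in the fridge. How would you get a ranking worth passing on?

Leave the collagen in the fridge, and get your invasion from the medium. Feed with one part complete Endothelial Cell Growth Medium 2 to one part fibroblast-conditioned DMEM/F12 containing 10% serum, using medium conditioned by cancer-associated fibroblasts. Set 30 µL of pure Matrigel, at 4 mg/mL, in each well of a 96-well imaging plate for two hours, then spot 5,000 cells on top. You get large, invasive tumoroids, and the gel lasts the week.

I know why you wanted collagen. In Matrigel with everyday serum medium, these tumoroids stay small and don't invade. But enrich a small gel with collagen, crowd in head and neck tumour cells with their fibroblasts, and it contracts and falls apart around day five. Perhaps collagen makes the fibroblasts pull harder, or perhaps the blend just yields more easily. Nobody has settled that.

Now think about your surgeon. A tumoroid on a shrunken gel can look like a drug success, and that error goes straight into your ranking. So rank the four drugs on pure Matrigel, fed with the mixture.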